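A rat nibbling a biscuit may ignore a filament pressed against its chin with 15 g of force. That is where a series designed for paws often ends, yet stiffer filaments make the animal flinch.

In the bacterium Chlamydia, tryptophan starvation can deplete the far end of certain transcripts. Simply omitting tryptophan can miss this effect in a gene that shows it under harsher treatment, probably because the shortage is too mild. In each case, the test stops before the response starts.

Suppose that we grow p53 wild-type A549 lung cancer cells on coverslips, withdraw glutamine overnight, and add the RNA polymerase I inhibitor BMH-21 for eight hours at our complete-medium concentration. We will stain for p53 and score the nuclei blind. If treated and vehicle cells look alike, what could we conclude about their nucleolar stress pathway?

The verdict rests on one strength of stimulus, chosen under other conditions. Anything that needs more will be scored as incapable.

| Target | Customary input | Mistaken verdict |
|---|---|---|
| Chin | Paw filaments | Insensitive |
| Bacterial gene | Tryptophan omission | Unaffected |
| Deprived cells | Complete-medium dose | Pathway blocked |

In glutamine-deprived colorectal cells, another such inhibitor, CX-5461, can leave both pre-rRNA and p53 unchanged at 1 µM, although the relay proteins uL5 and uL18 are still made. About 10 µM can restore both responses. Nobody knows why, so for BMH-21 in lung cells, underdosing is only a suspicion.

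To test it, titrate in both media, initially to tenfold the usual dose. Measure p53 and pre-rRNA against each medium's vehicle, with γH2AX to watch for DNA damage. Flat p53 points to a downstream block only at a dose that lowers pre-rRNA.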